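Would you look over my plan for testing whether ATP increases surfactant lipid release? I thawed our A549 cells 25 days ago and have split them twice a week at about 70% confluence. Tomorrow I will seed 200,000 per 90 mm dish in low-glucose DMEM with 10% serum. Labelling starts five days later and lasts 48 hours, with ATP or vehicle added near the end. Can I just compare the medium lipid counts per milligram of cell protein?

Yes, run it as planned and make that comparison. Time in culture becomes a problem when A549 cells sit in one dish for weeks. They then secrete poorly, lose phosphatidylglycerol synthesis and begin dying, probably from crowding, even while appearing more mature. Yours have been split regularly before confluence, so the 25 days since thawing do not count as that kind of ageing. Your assay dishes will be seven days old at collection, which suits this measurement.

Feed on day 2 or 3, then label on day 5 in serum-free medium with 0.5 µCi/mL carbon-14 acetate. Give ATP and vehicle for equal periods and collect all dishes together. Extract the medium lipids, multiply their counts per millilitre by the volume, and divide by that dish's protein. Include the routine annexin V and propidium iodide check on unlabelled wells, so that treatment damage is not read as release.

Repeat with independent platings and report the ATP-to-vehicle ratio with its confidence interval. There is no need to thaw a new vial or change your dates.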